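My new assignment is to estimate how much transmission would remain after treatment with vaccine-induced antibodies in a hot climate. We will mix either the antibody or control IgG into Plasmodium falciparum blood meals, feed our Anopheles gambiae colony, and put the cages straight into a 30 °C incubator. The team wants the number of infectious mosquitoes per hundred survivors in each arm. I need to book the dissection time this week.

The natural first move is to count oocyst-positive midguts and call those the remaining transmitters. At this temperature I can't rely on that. With these two species, in one laboratory combination at any rate, about six in seven oocyst-positive survivors never develop gland sporozoites at a continuous 30 °C, although almost all do in milder conditions. Both my absolute numbers could be several times too high.

So I need glands as well. I'll count oocysts at their peak, then dissect up to 60 mosquitoes per arm daily until sporozoite prevalence flattens. Positives may be scarce with antibody, so that arm needs extra cages.

I'll fit both tissues together, giving gland positives a binomial probability of O × C × F(t): oocyst infection, times conversion to gland infection, times the share of converters positive by day t. That presumes equal survival with and without infection.

Can both arms share C? The antibody may change oocyst load, and conversion could vary with load, so I'll estimate it for each. I'm booking both sets of dissections and will report 100 × O × C per arm.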